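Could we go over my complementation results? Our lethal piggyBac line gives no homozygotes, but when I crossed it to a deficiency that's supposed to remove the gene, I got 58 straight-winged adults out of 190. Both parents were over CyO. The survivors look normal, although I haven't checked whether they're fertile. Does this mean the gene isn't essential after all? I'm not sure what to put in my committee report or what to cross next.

Not necessarily. CyO homozygotes die, so full complementation predicts one third straight wings, about 63, which matches your 58. Most likely your chromosome carries a separate lethal, although the deficiency could miss the gene. The gene could still be essential if the insertion leaves some function.

1. Check the deficiency's breakpoints, and cross to a second, molecularly defined deficiency and a null allele, if available.
2. Test survivors of both sexes for fertility, and measure the transcript by RT-qPCR.
3. Outcross through females for five or six generations, then rebalance several lines. If you're following mini-white and different eye shades appear, keep a line of each, since the lethal could be a second insertion. Viable homozygotes that carry your insertion by junction PCR would confirm a separate lethal.

For the report, I'd write: "The insertion complements the deficiency for viability (58/190 versus one third expected), suggesting a second-site lethal. Whether the gene is essential remains unresolved."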